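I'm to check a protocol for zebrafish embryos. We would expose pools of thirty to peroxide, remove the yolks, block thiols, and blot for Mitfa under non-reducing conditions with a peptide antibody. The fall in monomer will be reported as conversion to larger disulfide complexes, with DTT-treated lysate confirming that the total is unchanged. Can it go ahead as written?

I'd be trusting one recognition site on a molecule that we deliberately modify. If that site gets obstructed, protein seems to leave without moving. Antibodies can similarly miss a protein inside nuclear bodies while staining it elsewhere, possibly because they can't reach it. Here, any silent monomer would swell my figure for complexes.

In melanocytes, most oxidised MITF can stay monomer-sized, probably masked, until reduction reveals it. I can only suspect this in fish, but recovery with DTT would occur under either explanation. So I'll add a diagonal gel first: separate unreduced, treat the strip with 500 mM DTT at 65 °C for 15 minutes, run the second dimension, and blot. Hidden monomer should show up on the diagonal, and I'll count only spots released from larger species as complexes.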